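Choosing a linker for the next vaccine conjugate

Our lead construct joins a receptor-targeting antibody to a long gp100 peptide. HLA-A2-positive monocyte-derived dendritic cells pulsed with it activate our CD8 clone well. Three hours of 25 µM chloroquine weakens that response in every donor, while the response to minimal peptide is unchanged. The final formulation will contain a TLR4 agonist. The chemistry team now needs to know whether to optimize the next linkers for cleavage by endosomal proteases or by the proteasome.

Hold the linker decision until the route is established. Chloroquine can itself lower surface HLA-A2, and a generous dose of minimal peptide can hide the loss, probably by saturating the clone. The adjuvant may also change the route.

1. Stain HLA-A2 after each inhibitor at the assay's dose, duration and activation state. For each donor, calculate (drug fluorescence − background) / (vehicle fluorescence − background). This matters most, because a ratio reliably below 1 offers a second explanation for the weak response.
2. Dilute minimal peptide until it stimulates as strongly as the conjugate, then compare drug with vehicle. This should make the control more sensitive, although staining is still required.
3. If HLA-A2 falls or is unmeasured, tell the chemists that the response is drug-sensitive and that impaired processing cannot be separated from MHC-I loss. Agreement among donors does not help, and bafilomycin needs the same checks.
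4. Test 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor separately, from 30 minutes before through the end of a three-hour pulse. Interpret only treatments that preserve HLA-A2 and viability.
5. Run everything with and without 100 ng/ml LPS added with the conjugate, because TLR4 stimulation can make presentation proteasome-dependent. Include the formulation's own agonist too. Avoid overnight prestimulation, which can deplete uptake receptors such as DC-SIGN.
6. Measure CD107a/b after a 45-minute coculture begun promptly after washout, since reversible inhibition fades. Also collect overnight interferon-γ, which can reveal enhancement that the short assay misses.
7. Choose the linker from the adjuvanted condition. If both proteasome inhibitors reduce presentation, confirm cytosolic processing by TAP blockade or an export assay before ordering.

Evidence for the HLA-A2 loss and route change is thin, so let our own measurements decide. Preserved staining and titrated peptide responses would make this confound unlikely.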